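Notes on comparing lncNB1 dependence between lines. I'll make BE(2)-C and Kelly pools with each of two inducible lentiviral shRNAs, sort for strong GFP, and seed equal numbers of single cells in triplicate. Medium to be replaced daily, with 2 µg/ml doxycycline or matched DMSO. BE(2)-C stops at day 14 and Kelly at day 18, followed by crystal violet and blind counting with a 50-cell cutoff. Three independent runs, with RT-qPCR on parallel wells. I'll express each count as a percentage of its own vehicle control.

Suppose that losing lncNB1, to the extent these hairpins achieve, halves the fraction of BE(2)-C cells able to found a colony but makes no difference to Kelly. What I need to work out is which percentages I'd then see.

Let's put up some example numbers. If we seed 500 BE(2)-C cells and 200 found colonies in vehicle, halving that fraction leaves 100, or 50%. If Kelly makes 80 colonies in vehicle, it still makes 80 after knockdown, or 100%. Dividing by each line's own control removes the difference in plating efficiency, and each control shares its line's stopping day.

What doesn't cancel is doxycycline itself, because the vehicle wells never see it. At 2 µg/ml, roughly 4 µM, it can partly inhibit mitochondrial translation and slow growth, so we should ask how much slowing would change a count. Reaching 50 cells takes just under six doublings. With rough doubling times of one day for BE(2)-C and a day and a half for Kelly, we have room for about 14 and 12. A typical clone would need its growth rate cut by half or more to miss the cutoff. At this dose, with glucose replenished daily, slowing of roughly 0–20% is more plausible. That would give us smaller colonies and lose a few marginal ones, but would hardly make Kelly look like BE(2)-C. A non-targeting hairpin pool with and without doxycycline would measure any such offset.

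We might also worry that induction takes a few days, letting cells divide before lncNB1 falls. But that head start yields only about two to eight cells, far short of 50, so a clone that needs lncNB1 to keep growing should still fail to score.

We should therefore see about 50% of vehicle for BE(2)-C and about 100% for Kelly with each hairpin, perhaps slightly lower in both, and the contrast would fairly reflect their different dependence at the knockdown achieved.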